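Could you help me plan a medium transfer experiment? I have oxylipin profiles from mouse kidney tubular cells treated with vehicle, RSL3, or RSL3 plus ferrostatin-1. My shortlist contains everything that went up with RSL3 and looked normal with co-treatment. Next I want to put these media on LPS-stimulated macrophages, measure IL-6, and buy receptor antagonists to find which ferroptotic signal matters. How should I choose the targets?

Recheck the shortlist before ordering. It may include medium lipids that dying cells stopped consuming, and prostaglandins that only looked rescued because ferrostatin-1 lowered their basal production.

First, prepare five media in parallel with matched serum and timing: vehicle, RSL3, ferrostatin-1 only, both drugs, and a no-cell incubation. Record cell numbers and death, and profile each medium.

Second, retain as released candidates only lipids that are higher with RSL3 than in both vehicle and no-cell samples. Many may drop out.

Third, compare RSL3/vehicle with both drugs/ferrostatin-1 only, provided the denominators are quantifiable. Use the interaction from a two-way ANOVA of log concentrations. Prioritize lipids whose second ratio is around one and clearly below the first. Those with similar ratios remain unproven.

Fourth, confirm your candidates with another inducer and with FSP1 overexpression, judged against uninduced overexpressing cells.

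Finally, transfer all five media. Medium from cells given only ferrostatin-1 can itself enhance stimulated IL-6 secretion, so use it as the reference for co-treated medium. Then choose antagonists for the surviving candidates.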